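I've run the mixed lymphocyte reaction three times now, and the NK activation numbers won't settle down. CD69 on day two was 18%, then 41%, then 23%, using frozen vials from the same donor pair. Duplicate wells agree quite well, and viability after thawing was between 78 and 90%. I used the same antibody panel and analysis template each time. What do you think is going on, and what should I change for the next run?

The likeliest cause is variation in how the cells recover from thawing. Agreeing duplicates point to something affecting the whole run, and viability straight after thawing misses cells that die overnight.

I'd tackle these in order:

- Standardise recovery. Thaw quickly into warm medium with DNase, rest overnight at about 2 million cells/mL, then recount and plate by live cells. Use vials from one bleed per donor.
- Check the cell mixture. Monocytes and T cells supply the cytokines driving NK activation, so measure CD14, CD3 and CD56 at plating, and fix the stimulator ratio and density.
- Keep culture conditions constant. Use one serum lot, identical stimulator treatment and the same harvest time, within an hour or two.
- Check the CD69 gate against unstimulated cells, since a fixed template won't correct for staining or instrument drift.

Start by seeing whether the 41% run stands out for viability, freeze date or background CD69. Next time, thaw two vials per donor separately and run them as parallel pairs, each with responders alone and an IL-15 control at 10 ng/mL.

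Disagreement between pairs implicates the vials or thawing, while high CD69 in responders alone indicates background activation. If only the mixed wells vary, suspect the stimulators. Should the spread persist, compare conditions within each run against a shared reference.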